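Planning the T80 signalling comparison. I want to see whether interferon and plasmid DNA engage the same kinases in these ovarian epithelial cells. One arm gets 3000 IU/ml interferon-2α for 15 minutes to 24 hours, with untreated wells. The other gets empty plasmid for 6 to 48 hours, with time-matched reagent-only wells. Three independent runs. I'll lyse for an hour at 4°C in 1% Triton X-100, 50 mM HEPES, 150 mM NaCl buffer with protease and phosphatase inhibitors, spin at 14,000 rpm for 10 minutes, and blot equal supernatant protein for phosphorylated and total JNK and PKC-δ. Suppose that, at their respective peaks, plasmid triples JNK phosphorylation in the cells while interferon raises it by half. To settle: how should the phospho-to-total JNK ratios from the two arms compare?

Your ratio reports phosphorylation of the JNK that reaches the supernatant, so it is worth asking whether an activated pool could be lost in the pellet. JNK is largely soluble, and an hour in 1% Triton with 150 mM salt should recover most of it, including much of the nuclear pool. To reduce a threefold response to 1.5-fold, you would have to lose roughly three quarters of the newly phosphorylated JNK specifically in the plasmid arm, which is unlikely. Triton also releases ordinary membrane-associated PKC-δ, and the cold and inhibitors should preserve phosphorylation.

Some phospho-JNK antibodies also recognise phospho-ERK, which runs just below p46 JNK. Without any JNK activation, that could give an inducible band, but it would not align with the total JNK bands and p54 would stay flat. Quantifying the matching p46 and p54 bands deals with this.

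Transfection reagent or time in culture could also activate JNK. If the DNA did nothing, however, plasmid wells would match your time-matched reagent-only wells, so that is already controlled.

The ratios should therefore track what happens in the cells: about threefold over reagent alone for plasmid and about 1.5-fold over untreated for interferon, at their respective peaks. Normalised to its own control, the plasmid ratio should be about twice the interferon ratio, with the interferon rise looking modest on the blot. Your lysis protocol can stay as it is.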